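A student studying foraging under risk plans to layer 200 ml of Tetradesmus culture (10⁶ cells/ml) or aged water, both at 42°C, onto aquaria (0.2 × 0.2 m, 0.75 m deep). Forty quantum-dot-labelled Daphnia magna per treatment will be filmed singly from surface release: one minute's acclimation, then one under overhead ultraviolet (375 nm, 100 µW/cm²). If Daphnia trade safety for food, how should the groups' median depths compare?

Algae absorb ultraviolet, so the food layer could also act as a sunshade, letting animals stay high without accepting extra risk. Its thickness decides how much that matters. Spreading 200 ml over 400 cm² gives a layer only 5 mm deep. At 10⁶ cells/ml, with each cell presenting a few tens of square micrometres, the algae would intercept very roughly a tenth of the light. Animals just below the layer therefore still receive most of the ultraviolet, and the threat is comparable between treatments. The warmth that keeps the layer afloat is shared by both groups.

If Daphnia trade safety for food, the algae group should have the shallower median depth under ultraviolet. Both groups should tend to descend when the lamp comes on, but controls have nothing to gain by staying and should dive further, whereas animals that have encountered algae give up a meal by leaving. Comparing the forty individual median depths from each treatment should show the food group remaining closer to the surface and accepting greater exposure.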